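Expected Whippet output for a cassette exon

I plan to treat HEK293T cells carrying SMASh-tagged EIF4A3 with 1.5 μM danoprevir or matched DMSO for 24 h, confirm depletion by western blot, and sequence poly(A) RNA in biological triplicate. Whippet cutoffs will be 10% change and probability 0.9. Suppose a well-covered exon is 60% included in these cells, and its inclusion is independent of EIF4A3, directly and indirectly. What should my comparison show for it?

Let's follow what the drug does. The SMASh tag normally removes itself using its viral protease. Danoprevir blocks that cleavage, so newly made EIF4A3 keeps the degron and is destroyed while the older protein turns over. We therefore compare depleted cells with DMSO controls, and the western blot tells us how far depletion went.

Losing EIF4A3 changes many splicing events and impairs nonsense-mediated decay, which can shift apparent inclusion by stabilising one isoform. But we have stipulated that this exon is independent both directly and indirectly, so those routes are excluded.

Could danoprevir itself move the exon? Our comparison does combine drug exposure with depletion. However, this is a selective viral protease inhibitor at an ordinary concentration for SMASh, and it would have to shift this particular exon by about ten percentage points to produce a call. We have no reason to expect that. Treating untagged cells would help validate actual hits, but the possibility doesn't change our prediction here. With good coverage, sampling noise should also be only a few points, as a rough estimate.

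We should therefore see Psi near 0.60 in both groups and DeltaPsi near zero. Whippet's probability reflects confidence in a change in one direction, so we expect an unremarkable value, typically nearer 0.5 than 0.9, and it need not approach zero. The exon should be quantified in the output but fail our joint cutoffs of absolute DeltaPsi of 0.1 and probability of 0.9, so it will not be called differentially spliced.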